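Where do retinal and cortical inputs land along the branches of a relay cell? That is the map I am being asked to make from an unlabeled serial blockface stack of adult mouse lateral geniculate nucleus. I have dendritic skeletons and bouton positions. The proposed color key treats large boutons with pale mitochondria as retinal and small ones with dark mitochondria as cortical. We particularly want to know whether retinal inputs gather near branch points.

The map depends on those identities, and the key has no place for interneuron dendritic terminals. In this tissue, these F2 boutons overlap retinal boutons in volume, and some have pale mitochondria. An apparent retinal cluster could be partly inhibitory, especially at triads, where retinal and F2 boutons contact the same dendrite side by side.

I'll keep pallor for finding candidates and drop the size requirement, which would lose many small pale boutons. Then comes the essential step: I'll page through every pale or ambiguous bouton, looking for synapses onto it. Any bouton that both gives and receives gets a separate F2 color, whatever its mitochondria look like. It must not drift into the cortical group just because it is non-retinal.

To avoid mistaking adhesion junctions for inputs, I'll require parallel membranes and docked vesicles on the sender's side in a minimum of two adjacent sections. Boutons that run off the stack with no input seen will be gray, for unresolved.

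Results aren't the same in every lab, so I need to see the effect here. I'll take one set of completely contained boutons on triad-bearing branches and compute the retinal fraction by pallor. A labmate will independently move those receiving synapses to the non-retinal group, and we'll compare fractions. If the shift could change our answer about branch points, I'll try following the remaining candidates to their parent processes, discarding any that come off interneuron dendrites.

Is this certain to give a true retinal map? No. I can rely on the screen as a workable way to remove boutons with visible F2 connections, but passing it does not prove that a bouton comes from the eye. Parent tracing is only worth a try, as its added benefit isn't established. I'll draw the map from the screened boutons and write "putatively retinal" in the legend.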